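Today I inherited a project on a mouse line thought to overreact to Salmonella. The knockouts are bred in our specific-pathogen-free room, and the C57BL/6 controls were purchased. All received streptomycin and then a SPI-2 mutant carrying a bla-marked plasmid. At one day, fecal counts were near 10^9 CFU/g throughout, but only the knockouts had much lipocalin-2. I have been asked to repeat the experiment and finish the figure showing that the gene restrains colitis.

My first thought was that intact SPI-1 should guarantee early colitis, but that assumption is wrong. After streptomycin, mice can carry plenty of a SPI-2 mutant and remain almost uninflamed at 24 hours, depending on their microbiota. These groups come from different colonies, so I cannot yet credit the gene.

I need littermates from heterozygous crosses and a preparation that inflames controls reliably. Once I have confirmed the strain's ampicillin resistance, I will give every mouse a single gavage of 20 mg ampicillin sodium salt in 50 µL sterile water, followed 24 hours later by 5 × 10^7 CFU orally. Where streptomycin gives a weak response, this can lift day-one lipocalin-2 about a hundredfold.

That estimate rests on limited evidence, so I will try a few of our wild types first. I want low lipocalin-2 before infection, values well beyond 200 ng/g the next day, and matching cecal pathology.

I will keep the old data separate. If littermates still differ, I have a case for the gene.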